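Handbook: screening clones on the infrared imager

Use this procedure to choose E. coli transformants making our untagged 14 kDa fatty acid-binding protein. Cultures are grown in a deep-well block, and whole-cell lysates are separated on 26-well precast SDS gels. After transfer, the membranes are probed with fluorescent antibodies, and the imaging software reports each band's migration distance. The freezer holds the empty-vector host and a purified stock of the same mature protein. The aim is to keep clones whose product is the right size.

Most people would first centre the software's acceptance window on the purified protein. However, lysate can slow a small protein during electrophoresis, so that window could exclude every correct clone. Centre it on purified protein mixed into host lysate, starting with the first gel.

1. Grow the empty-vector host alongside the clones and load equal cell equivalents. The reference needs the same background as the samples.
2. Add purified protein to some host lysate before the sample buffer, aiming for a typical clone's signal. Bands of similar strength are easier to compare.
3. On each gel, run pure protein, spiked host, clones and unspiked host side by side. The unspiked lane exposes cross-reacting host proteins.
4. Measure the distance between the pure and spiked bands, and set the window's width from repeat runs. Slowing is known from the fimbrial subunit CfaB in one laboratory's system, and the responsible component is unknown. Our protein may shift differently or not at all.
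5. Keep clones whose band aligns with the spiked reference and is missing from unspiked host. Both bands may lie somewhat above the pure protein, but should remain near the expected mass.
6. For a doubtful clone, add purified protein to its own lysate. One stronger band supports a lysate effect, whereas a lasting doublet suggests altered processing or degradation. You can also mix a fixed amount of standard with decreasing amounts of host lysate, since a shift caused by lysate should shrink.
7. Check that any replacement standard is mature and untagged. A tag can make it run a couple of kilodaltons higher, and spiking will not cancel that difference.
8. Record positives as making the protein. A whole-cell blot cannot show where in the cell it ends up.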